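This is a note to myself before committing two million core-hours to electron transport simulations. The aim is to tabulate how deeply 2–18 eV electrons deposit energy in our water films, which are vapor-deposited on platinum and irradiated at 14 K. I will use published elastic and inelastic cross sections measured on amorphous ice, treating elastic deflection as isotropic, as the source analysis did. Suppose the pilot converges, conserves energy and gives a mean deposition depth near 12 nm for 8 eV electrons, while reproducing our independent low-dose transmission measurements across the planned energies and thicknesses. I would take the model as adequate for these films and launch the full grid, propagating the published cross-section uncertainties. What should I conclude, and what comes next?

Before spending the allocation, I need to see what separates my films from the material behind the cross sections. Phase would be the serious mismatch if I were borrowing gas data or predicting liquid water. But water deposited at 14 K is known to be amorphous, so I am applying amorphous ice data to amorphous ice. Porosity could still differ and rescale the depths, although a substantial error in scattering per unit thickness should have spoiled the agreement across my thickness series.

Isotropic elastic scattering looks crude, since real deflections can favor the forward direction. However, the source analysis extracted its values under that same assumption. They are effective cross sections that belong with it, and adding a forward bias while keeping their magnitudes would introduce an inconsistency.

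My films also have a platinum boundary and a vacuum surface, which affect reflection, escape and the energy of the entering electron. An error there might offset a bulk error at one thickness or energy. It is unlikely to do so across the whole planned range, because the relative weight of the boundaries changes as the film thickens.

Transmission is not the same observable as deposition depth, so could I get one right and the other wrong? That would worry me if I had tuned elastic scattering against energy loss to fit the currents. Instead, both come from published measurements, and my own data are an independent test. The remaining latitude in that balance is what my uncertainty propagation is meant to carry. Convergence and energy conservation deal with the obvious numerical failures.

Charging and radiation damage could make a heavily exposed film differ from the simulated one. My comparison was made at low dose, though, and I am tabulating transport in the films as deposited, so nothing here calls for a model of accumulated dose.

I am reasonably confident that the model is adequate for these films, with about 12 nm as its prediction at 8 eV. I will launch the full grid and propagate the published uncertainties as planned.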